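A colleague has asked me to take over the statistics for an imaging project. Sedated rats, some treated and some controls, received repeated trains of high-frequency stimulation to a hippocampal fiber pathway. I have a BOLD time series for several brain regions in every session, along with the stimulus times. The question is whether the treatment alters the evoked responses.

What am I entitled to average here? Identical stimulation can produce two states. In around half of sessions the first hippocampal response stays elevated, suggesting afterdischarges, and much later responses differ as well. Resetting baselines won't undo that. Pooling would add variance and move my group difference by the imbalance in state fractions times the amplitude gap between states.

Classification therefore comes first. Working blind, I'll normalize to the initial baseline without filtering away sustained signal, plot first-response recovery times, and cut between the clusters. Every scan gets its own label, shared across regions. The evidence comes from small medetomidine groups, so if I see a single pattern I'll leave it whole.

Then I need to find where responses plateau. I'll average those trains per animal as percent change from the preceding 12 seconds, inspect the first separately, and compare treatments within state on amplitude and peak timing.

I also owe my colleague class counts and an unsplit comparison, because treatment could influence state. Lastly, I'll check that splitting reduces the spread and that ambiguous scans aren't carrying the conclusion.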